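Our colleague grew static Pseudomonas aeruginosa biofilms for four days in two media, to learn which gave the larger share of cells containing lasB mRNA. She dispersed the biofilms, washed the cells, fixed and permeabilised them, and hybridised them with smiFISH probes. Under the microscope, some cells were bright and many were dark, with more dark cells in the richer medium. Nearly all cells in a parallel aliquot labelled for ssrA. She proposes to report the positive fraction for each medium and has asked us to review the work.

Messenger RNA in the biofilm matrix is bound to extracellular DNA, which keeps FISH probes from reaching it. When the target lies on those fibres, an intact sample can look blank despite carrying the transcript. The remedy there is a titrated, partial DNase I digestion before hybridisation, usually 0.05–0.1 mg/mL for 30 minutes at 37°C.

Her target, however, is inside washed, permeabilised cells. Matrix DNA does not cover that RNA, so there is no reason to add a digestion. The ssrA labelling also indicates that probes can enter the cells. Her ordinary counting approach is right, and she should complete it as follows.

1. Process a lasB knockout and a scrambled-probe sample with the same fixation, permeabilisation and washes as the test cells.
2. Image both growth conditions with identical illumination and detector settings. Choose fields without looking at the lasB channel.
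3. Outline individual cells using phase contrast or a DNA counterstain, and exclude clumps that cannot be separated.
4. Subtract local background and record the probe intensity within each outline.
5. Set one positivity threshold from the negative controls, after checking that their background is similar in both media.
6. Divide the number of cells above that threshold by the total number scored, separately for each culture.
7. Compare the media using independent cultures as the replicates, and report the difference with its uncertainty.

She should describe dark cells as being below the detection limit, since a few transcripts can escape detection in any FISH assay. If the difference holds across cultures and the controls are clean, she can conclude that a smaller share of the recovered cells contains detectable lasB mRNA in the richer medium. The work can go ahead as she proposed.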